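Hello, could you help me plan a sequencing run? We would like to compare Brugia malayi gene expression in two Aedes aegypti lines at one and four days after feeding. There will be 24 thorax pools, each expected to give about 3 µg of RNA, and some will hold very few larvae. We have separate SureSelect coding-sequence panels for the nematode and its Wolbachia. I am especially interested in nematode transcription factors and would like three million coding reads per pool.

Budget for poly(A) selection ahead of the nematode capture. Without it, abundant rRNA survives enrichment, equal coding counts cost around two to six times more sequencing, and scarce transcription factor messages can be missed. Here is the order I would work in.

1. Divide every extract before library preparation. Reserve 1,000 ng for selection, and leave the rest as total RNA for Wolbachia and a pilot. Selection would discard most bacterial messages.

2. Because labs do not all get the same result, capture nematode sequences from the total RNA of your lowest-burden pool and sequence it shallowly.

3. Align against Aedes, Brugia and Wolbachia at once. Keep reads with multiple alignments, since the rRNA loci are repeated, and remove genes overlapping rRNA from the coding tally.

4. Calculate depth as 3 million / (nematode-mapped fraction × coding fraction among those reads). If those fractions were 0.1 and 0.25, each pool would need 120 million reads. For quotes before the pilot, assume coding fractions of 0.2 to 0.3 without selection, about 0.5 with it, and 0.9 for Wolbachia.

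5. Stay with total RNA if the pilot shows you can afford all 24 pools. If rRNA is consuming the reads, capture a selected aliquot of that pool and use selection throughout if it improves the yield. Should both disappoint, look into larval abundance, bait design and annotation before using more samples.

6. For selected libraries, a workable recipe is to put the reserved 1,000 ng through poly(A) selection, build the library, and hybridize 200 ng of it for 24 hours at 65 °C.

7. Sequence to the calculated depth, then count detected genes in progressively larger subsamples. Top up pools where detection is still climbing, and compare the two lines once it has flattened.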